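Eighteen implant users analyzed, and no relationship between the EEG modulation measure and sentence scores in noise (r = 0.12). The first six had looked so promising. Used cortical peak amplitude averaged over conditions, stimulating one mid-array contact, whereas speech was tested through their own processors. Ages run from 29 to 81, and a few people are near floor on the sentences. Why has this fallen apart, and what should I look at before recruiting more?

Most likely the first six were a lucky draw, since correlations in samples that small swing wildly. Even with eighteen, your 95% interval runs from about -0.37 to 0.56, so a moderate relationship remains possible.

The measure may also be hiding one. Raw amplitude reflects age, anatomy and residual implant artifact, so try normalizing to the onset response. Averaging over conditions also discards the information about sensitivity. If you varied depth, inspect each separately, since change responses often vanish below full depth, leaving mostly noise to average or fit. If so, consider the 40 Hz steady state response, which tends to persist at shallower depths, after removing artifact and confirming from its phase delay that it is neural. One contact also represents the array poorly, whereas speech depends on every channel plus the processor.

Start with a scatterplot marking age, the first six and those near floor, and check whether the procedure changed after the early participants. Then correlate odd and even trial amplitudes across people. Poor agreement means you need cleaner or longer recordings first. If agreement is good, adjust for age alone and see whether omitting the floor cases matters, reporting both as exploratory.

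Before recruiting, I'd bring a few people back for three or four contacts, behavioral modulation thresholds on those contacts, and an adaptive or easier speech test. If EEG tracks modulation detection but not speech, make detection your outcome. If speech still looks worthwhile, fix one analysis in advance and allow about 30 people for r = 0.5, or 47 for 0.4, at 80% power.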